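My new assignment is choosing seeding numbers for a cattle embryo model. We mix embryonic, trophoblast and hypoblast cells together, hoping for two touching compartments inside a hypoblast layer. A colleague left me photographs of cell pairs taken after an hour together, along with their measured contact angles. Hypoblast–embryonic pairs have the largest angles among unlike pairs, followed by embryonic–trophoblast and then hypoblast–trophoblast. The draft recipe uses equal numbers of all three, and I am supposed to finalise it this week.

These angles arise as two cells flatten against each other, with larger angles suggesting stronger adhesion. They tell me which contacts are favoured, but the final arrangement also depends on how many cells are available to make them.

The embryonic–trophoblast contact I need appears weaker than its hypoblast competitor. Equal numbers might therefore let hypoblast cover the entire embryonic cluster before trophoblast attaches. Mouse cells have the same ranking, and about five endoderm cells can permit contact where ten can block it. That evidence is limited and inconsistent between labs, so I must test it in cattle cells.

I will hold embryonic and trophoblast numbers constant and seed hypoblast at a quarter, half and all of the draft amount. Staining every lineage on days 1 and 3 will show whether the embryonic cluster gets sealed off early. I will score direct contact separately from enclosure, then take a dose that keeps the compartments touching and ultimately coats both. An incomplete early coat is acceptable. If we later change embryonic cell number or size, I will titrate again, since the available surface probably sets the limit.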